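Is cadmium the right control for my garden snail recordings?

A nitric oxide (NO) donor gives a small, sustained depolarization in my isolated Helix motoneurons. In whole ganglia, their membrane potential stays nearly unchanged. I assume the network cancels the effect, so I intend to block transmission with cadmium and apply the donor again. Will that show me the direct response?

It may erase it. Cadmium blocks calcium entry, which can silence the calcium-activated potassium channels that NO inhibits and also reduce NO synthesis. Low-calcium saline shares these problems.

First ask whether the ganglion makes so much NO that yours adds nothing. Any nearby producer could contribute, connected or otherwise.

Soak some ganglia in 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours to suppress NO synthase, with parallel vehicle soaks. Keep the donor dose unchanged. Read the voltage between spikes at 30 seconds and 3 minutes, subtract the starting voltage, and compare treatments.

If inhibited ganglia now behave more like isolated cells, endogenous NO was probably saturating the response. You would also expect a more negative baseline after the inhibitors or an NO scavenger. If nothing returns, examine drug access, incomplete inhibition and effects of culture along with your network idea.

This explanation has been tested very little across cell types, so treat it as something to check in your neuron.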